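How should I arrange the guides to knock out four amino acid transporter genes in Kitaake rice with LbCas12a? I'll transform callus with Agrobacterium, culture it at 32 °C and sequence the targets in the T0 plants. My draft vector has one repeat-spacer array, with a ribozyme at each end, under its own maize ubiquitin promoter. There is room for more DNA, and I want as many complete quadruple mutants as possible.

Keep the separate ubiquitin cassette, but put hammerhead and HDV ribozymes around every crRNA. With LbCas12a and four rice targets, that gives nearly complete biallelic editing. Although Cas12a processes arrays itself, one with ribozymes only at its ends can edit poorly, even from its own strong promoter.

Results differ between labs, so transform both designs side by side with the same spacers, aiming for 30–60 independent lines each. Sequence every target and compare the fractions biallelic at all four. Use the per-guide version if it clearly wins, and keep your array if it does as well or better.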